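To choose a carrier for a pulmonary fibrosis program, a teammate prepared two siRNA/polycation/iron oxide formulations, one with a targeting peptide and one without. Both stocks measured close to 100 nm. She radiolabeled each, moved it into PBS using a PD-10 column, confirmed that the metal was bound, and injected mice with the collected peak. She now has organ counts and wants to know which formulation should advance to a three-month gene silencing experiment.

The usual choice would be the carrier with more lung activity, but that ranking could reward whichever one aggregated more during purification. PD-10 exchange into PBS can turn some electrostatic complexes into micron-scale clusters, whose trapping in capillaries resembles targeting. Her counts cannot distinguish the two.

Before choosing, she should repeat both preparations with nonradioactive metal and size them after labeling, desalting and passage through a sterile 0.22 µm PVDF filter. Provided the main population is well below the pore size, a loss near 20% is a reasonable expectation. Each filtrate should have one peak, polydispersity below about 0.3, and siRNA that runs free on a gel only with heparin.

If either pool contains clusters, she should redo the biodistribution with filtered material. Each filtrate needs its own activity reading and calibrated particle concentration, with volume set to dose per kilogram × body mass ÷ that concentration.

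The size benefit is known from just one platform, and the lung effect is inferred. Her own checks should therefore decide which carrier advances.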